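Dear student,

Measuring the splicing of Xbp1 RNA is meant to tell us whether a treatment stresses cells. In MC3T3-E1 bone precursors, however, replating alone induces splicing for hours, possibly through membrane tension as the cells spread. A same-day control is therefore already stressed. More generally, a step too ordinary to think about can produce what looks like the cells' resting condition.

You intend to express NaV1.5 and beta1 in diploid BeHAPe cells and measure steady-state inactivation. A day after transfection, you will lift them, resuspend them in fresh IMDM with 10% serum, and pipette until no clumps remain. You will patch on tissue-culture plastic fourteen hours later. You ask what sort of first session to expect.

Your cells will also reach the measurement carrying the effects of their preparation. Resuspension and pipetting correspond to the replating, and membrane blebs to the stress signal. Expect many blebbed cells and few gigaohm seals, perhaps none, which you could easily put down to your pipettes or your skill. Restoring beta1 won't help, since the tendency probably stems from an off-target mutation.

The bone cells settle if left for a day, but you shouldn't count on waiting alone here. Change the handling itself. Begin more than a week early, keeping a confluent culture for a further week and filtering its medium at 0.22 µm. The day before you record, lift with Versene, then wash, resuspend and plate in this conditioned medium. Break up clumps with a 10 µm nylon mesh and very little pipetting. The evidence is qualitative and the relief partial, so choose smooth cells, and finish each dish within about 30 minutes in bath solution.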